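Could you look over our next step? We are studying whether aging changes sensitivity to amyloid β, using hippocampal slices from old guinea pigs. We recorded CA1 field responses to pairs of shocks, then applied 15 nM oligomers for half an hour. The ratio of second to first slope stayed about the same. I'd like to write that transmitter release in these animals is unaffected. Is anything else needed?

Yes, you need a measurement that does not pass through AMPA receptors. For now, write that the ratio was unchanged and that this does not exclude altered release.

Put your effort into FM1-43 imaging. Load the terminals, stimulate oligomer and vehicle slices identically, and compare unloading rates. Faster unloading supports greater release. Doses like yours can increase release, whereas around 400 nM can decrease it, though guinea pigs may respond differently.

An increase could escape your electrodes if oligomers desensitize receptors before the first shock. That shock would then cause less additional desensitization, pushing the ratio up while greater release pushes it down. This explanation has not been replicated, and labs get mixed answers on whether desensitization lowers the normal ratio at all.

To check in your tissue, repeat the recordings with 100 µM cyclothiazide in both groups, matching solvent and exposure. Run parallel slices without it for the same duration. A falling ratio with a growing first response, relative to vehicle, supports increased release. Cyclothiazide can itself alter release and inhibition, so favor the imaging if they conflict.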